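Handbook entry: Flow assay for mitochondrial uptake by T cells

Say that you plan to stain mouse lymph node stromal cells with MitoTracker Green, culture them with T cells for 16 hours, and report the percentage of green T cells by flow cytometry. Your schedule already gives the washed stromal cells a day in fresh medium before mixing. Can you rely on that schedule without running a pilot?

No. Donors can pass dye passively, mimicking transfer. A 24-hour rest virtually eliminates this for Deep Red passing from human brain pericytes or endothelial cells to astrocytes, but you are changing the dye, the cells and the instrument.

1. Prepare washed, stained donors rested for 1 hour and for 24 hours, plus unstained donors. The two intervals show what waiting achieves.
2. Let each set condition fresh medium for 16 hours, to match the assay.
3. Filter the media, so that no donor cells carry over, and incubate T cells in them.
4. Read the T cells at your assay's cytometer settings, gating against the unstained-donor sample. What matters is whether leakage crosses your own gate.
5. Keep the day's rest if only the 1-hour medium gives positives. If neither does, a shorter rest may do. If the 24-hour medium does, try reducing the dye or extending the rest, then retest.
6. Run the co-culture under the conditions that pass. Repeat the decisive experiment with a fluorescent protein targeted to donor mitochondria, which covers the possibility of dye moving through cell contacts.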